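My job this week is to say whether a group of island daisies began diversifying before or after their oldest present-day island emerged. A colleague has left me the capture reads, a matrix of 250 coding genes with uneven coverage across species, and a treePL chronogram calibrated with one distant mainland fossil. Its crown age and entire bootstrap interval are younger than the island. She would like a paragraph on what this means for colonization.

Molecular dates rest on relative branch lengths, and those depend on how the sequences were processed. Our crown age is about the calibration age times crown depth over calibrated node depth. Realigning the mainland outgroups or dropping sparse daisies could shift it by tens of percent with the same backbone. Her bootstraps all share one matrix, so I can't yet say the radiation followed the island.

I'll make a codon-aware alignment and a nucleotide one, reproducing her pipeline as well. I'll cut each at 15%, 50% and 80% gene completeness per sample, preserving the species that anchor the crown and the fossil node. Each needs new branch lengths, cross-validated smoothing and dated bootstraps under her calibration. Then I'll vary the fossil age and clock model on the best-quality version and both extremes.

The island's age gets compared with that whole sensitivity range. If all defensible versions and their intervals fall after emergence, I'll write that the order held across these analyses. If they straddle it, I'll write that the order is unresolved.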